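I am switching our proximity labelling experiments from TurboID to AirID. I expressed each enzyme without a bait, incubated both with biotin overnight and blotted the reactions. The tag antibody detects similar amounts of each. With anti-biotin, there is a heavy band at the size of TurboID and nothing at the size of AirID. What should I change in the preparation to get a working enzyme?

Change nothing yet, because working AirID is expected to give exactly that blot. TurboID was selected for self-labelling, whereas unfused AirID shows none detectably, even when active. It may lack accessible lysines, though the cause is unsettled and the few observations available do not exclude faint labelling. Your own preparation can be judged as follows.

1. Supply a target. Combine AirID, ATP and biotin with an unbiotinylated AviTag protein of a different size, and prepare a matching tube without enzyme. Biotin appearing on that target only with enzyme proves catalysis, though not proximity labelling.
2. Fuse AirID to a bait with an established partner. Allow one hour for binding at 26 °C, followed by three hours with 500 nM biotin, keeping ATP available. Read the partner's band. Unlike the free enzyme, the fusion may also light up.
3. Confirm that free AirID and an unrelated prey give little signal, adjusting the labelling time if needed.

Revisit your preparation, along with the biotin and ATP, if neither target becomes labelled.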